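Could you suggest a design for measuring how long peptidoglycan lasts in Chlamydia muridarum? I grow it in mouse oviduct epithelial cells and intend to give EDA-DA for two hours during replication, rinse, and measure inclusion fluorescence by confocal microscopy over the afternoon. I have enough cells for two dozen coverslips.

Most people would chase in plain medium and call steady fluorescence stability. But in C. trachomatis L2 in cycloheximide-treated mouse fibroblasts, MreB inhibition erases the label within an hour, and drug removal restores it without new probe.

For your species, verify that 75 µM A22 promptly stops labeling. Compare total signal per inclusion after one-hour chases with and without it. Rinse spare treated coverslips and fix 30 and 60 minutes later. If signal rebounds or the chases differ, read the plain chase as net retention. A22 could itself cause breakdown, so call the decline loss under inhibition.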